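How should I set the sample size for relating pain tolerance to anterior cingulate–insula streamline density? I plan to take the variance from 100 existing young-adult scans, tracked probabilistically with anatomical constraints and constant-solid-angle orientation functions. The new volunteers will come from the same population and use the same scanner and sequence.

One would normally ask whether the pilot is representative, but your population and acquisition match. Ask instead whether it measures the tract, which is a faint one passing through stronger ones. Trackers get carried off along the stronger fibres, and the resulting zeros look like real anatomy.

Here, anterior–posterior frontal bundles can be expected to hide the insular route in most people, and often the ventrolateral prefrontal one. Your power calculation would largely describe detection failures.

Settle the tracking before choosing a number. If the pilot shows few lateral streamlines and chiefly front-to-back orientations in deep frontal white matter, align the scans and find the across-person standard deviation for each voxel and direction there. Divide the amplitudes by it and retrack with the same settings. Confirm that the recovered paths turn back through the extreme capsule, and check stability between pilot halves. Then base recruitment on the corrected variance, keeping the same reconstruction for the main study, because this correction is untested with multi-tissue deconvolution.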